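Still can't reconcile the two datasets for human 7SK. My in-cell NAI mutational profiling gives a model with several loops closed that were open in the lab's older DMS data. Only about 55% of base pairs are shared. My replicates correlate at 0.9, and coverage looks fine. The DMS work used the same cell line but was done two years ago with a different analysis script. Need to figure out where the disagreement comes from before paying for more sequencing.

My first suspect is the analysis, followed by 7SK's real mixture of conformations. You can test both without sequencing, and 55% shared pairs can arise from quite similar data.

- Reprocess both datasets through one pipeline, with the same reference and primer masks, counting stops if the DMS experiment used them. Check for numbering offsets, treat G and U as missing in standard DMS data, and fold with identical settings apart from probe-specific restraints. If the models converge, it was the analysis.
- Inspect the disputed loops base by base. NAI often reports unpaired C poorly, and bound proteins can quiet the backbone, so the software may close a loop that is open. If you read NAI with TGIRT-III, A may be weakest instead, though this could vary by protocol. Check background-subtracted rates in undisputed loops, and if As are quiet there too, refold without NAI restraints at A. Where As and Cs are clearly DMS-reactive, favor open and fold using both datasets.
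- Compare pairing probabilities. 7SK adopts different conformations associated with P-TEFb binding and release, and stress or cell density can shift the balance. If the DMS data are mutational profiles with enough mutations per read, try DANCE-MaP or DRACO.

Start by plotting both reactivity profiles on both models, which takes an afternoon and works even without the old raw reads. If the NAI data fit the old model nearly as well, there is little conflict to explain. Only if strong contradictions remain would I pay for DMS and NAI side by side on one batch of cells.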